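If an antibody picks out a receptor variant on donor blood cells, you'd assume it would do so on a cell line. But MEM154, which recognises the V variant of CD16A, can stain engineered V cells so weakly that they get assigned to the other variant. They probably just display too little receptor.

Or take yeast whose cell walls have regained some chitin. A dye that slows the growth of chitin-rich cells can miss them on rich medium. Raising the dose harms unrelated mutants, while switching medium exposes the right ones, possibly by increasing chitin. Both methods draw their line where strong samples clear it and weaker ones vanish.

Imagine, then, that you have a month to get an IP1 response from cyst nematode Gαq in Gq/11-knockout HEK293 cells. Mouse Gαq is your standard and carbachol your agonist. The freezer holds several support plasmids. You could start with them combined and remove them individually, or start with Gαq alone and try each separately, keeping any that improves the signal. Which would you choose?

Start with the combination. The mouse protein is your bright donor sample, and the nematode protein may be your dim cell line, present and capable but below the line. Down there, a helpful change and a useless one both read as zero. You could spend the month rejecting the very things you need. And, as with the dye, simply raising the dose isn't the answer.

What neither example predicts is that two changes can be required together. Nematode Gαq can stay silent with the chaperone RIC-8A, stay silent with extra M3 receptor, and respond with both. We suspect folding and coupling, but that's unproven, and other labs' results are mixed.

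So make your first 10 cm dish 3 µg Gαq, 2 µg RIC-8A, 0.6 µg M3 and 2.4 µg vector. Check the requirement by leaving out each helper and both, and judge every version against its twin without Gαq.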